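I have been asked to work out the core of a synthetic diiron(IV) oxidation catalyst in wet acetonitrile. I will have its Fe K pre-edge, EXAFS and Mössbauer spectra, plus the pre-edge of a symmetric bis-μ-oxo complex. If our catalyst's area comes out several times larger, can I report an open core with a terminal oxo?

Area alone won't justify that. An asymmetric closed core with terminal hydroxide can match open cores, at roughly four times the symmetric area. I'll calculate that candidate alongside symmetric and open ones, using one calibration.

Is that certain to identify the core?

No, several may fit. The fourfold figure also comes from one computed high-spin methane monooxygenase model, so I need values for our ligands and spin state. I'll favor whichever candidate best fits the pre-edge, Fe–Fe distance and Mössbauer data together, and leave a tie unassigned.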